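# G6PD inhibitors can raise FDG's oxidised products

When you use inhibitors to work out which enzyme metabolises a tracer, inhibition measured in lysates with the natural substrate may not predict even the direction of the tracer's response in cells. This happens with [18F]fluorodeoxyglucose (FDG) in cultured HT29 cancer cells. The glucose-6-phosphate dehydrogenase (G6PD) inhibitor dehydroepiandrosterone (DHEA), at 100 µM, blocks most glucose-6-phosphate oxidation in lysates. Yet in intact cells, it raises both FDG uptake and the share of radioactivity in FDG's oxidised products, the phosphogluconolactone and phosphogluconate analogues (FD-PGL/PG1). Another inhibitor, G6PDi-1, also raises both at 50 µM. Expecting a fall, you could wrongly rule out G6PD.

Without inhibitors, G6PD knockdown in HT29 cuts that share by about two thirds, because G6PD helps form these products. Knocking down hexose-6-phosphate dehydrogenase (H6PD), the enzyme usually credited, changes it little.

One possible explanation for the rise is a drug effect that depends on the substrate: lysates oxidise FDG-6-phosphate weakly with DHEA and undetectably without it. But intact cells also differ from lysates in substrate levels, transport and regulation, and greater tracer supply or slower product removal could explain the rise instead.

Results differ between labs, so check the direction in your own cells and medium. Add inhibitor or vehicle to intact cells 1 h before or with FDG, and label for 1 h, starting with 1 g/L glucose. Measure uptake per cell and, by radio-HPLC, the FD-PGL/PG1 share. A rise means the peak cannot serve as a readout of inhibition there, but does not prove that inhibition failed. No change is inconclusive until you confirm that the drug is active and the peak is well above background. A lysate assay with FDG-6-phosphate is only an optional extra, since it can miss oxidation that intact cells perform.

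The drugs may also affect H6PD. To see which enzyme contributes, knock down G6PD and H6PD separately with 12.5 nM siRNA pools alongside a non-targeting control, confirm by immunoblot, and label at 72 h.

DHEA also raises uptake and FD-PGL/PG1 in HT1080 cells, though product levels there are low. Don't assume that the drug or knockdown effects carry over to other lines, doses, glucose levels or animals.

The usual glucose-6-phosphate assay is still right for asking whether DHEA inhibits oxidation of the natural substrate in lysates. And if your check shows a fall, the usual expectation holds for that drug and model. For any claim about FDG, measure the drug's effect with the tracer in intact cells, and let separate knockdowns decide which enzyme contributes.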